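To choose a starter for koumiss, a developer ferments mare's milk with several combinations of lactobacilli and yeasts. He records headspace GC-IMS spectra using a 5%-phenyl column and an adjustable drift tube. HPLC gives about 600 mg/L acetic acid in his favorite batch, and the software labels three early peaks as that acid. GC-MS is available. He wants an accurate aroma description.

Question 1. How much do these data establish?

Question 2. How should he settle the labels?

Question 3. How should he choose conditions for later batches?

Answer 1. They show that the acid is present, but not that IMS sees it. In fermented milks it can remain undetected at around 700 mg/L. Meanwhile, ethyl acetate can resemble two of its peaks and diacetyl a third, in both retention and drift time. The evidence is thin, and some instruments separate all three compounds, so he must check his own with koumiss.

Answer 2. First, he runs acetic acid, ethyl acetate, diacetyl and ethanol individually, before assigning monomers, dimers or trimers. Abundant ethanol can tail for 100 seconds or more at about 1.05 and 1.14 times the reactant ion drift time.

Second, and most importantly, he measures a similar ferment with little yeast activity and at least 600 mg/L assayed acetic acid, or spikes koumiss at matched pH. Peaks that fail to appear or grow are unlikely to be the acid. A sensitive instrument or more acidic product may give real acid peaks.

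Third, if the acid is unsupported, he tentatively relabels only peaks matching his ethyl acetate or diacetyl standards, records overlaps, and reports the acid from HPLC.

Fourth, he cross-checks by GC-MS. Starting above m/z 47 to avoid ethanol loses the acid's strongest ions, 43 and 45, and the ester's main ion, 43. Diacetyl is easier to confirm.

Answer 3. Only if peaks overlap and the hardware allows, he measures 50 ppm acetic acid with 0.1 ppm diacetyl at drift tube temperatures from 60 to 140 °C. Heating moves diacetyl to shorter drift times relative to the acid. He covers the whole range, since diacetyl can leave one acid peak and meet another, and watches for a mixed dimer. Noise rises with heat, so he takes the lowest temperature giving clean separation, possibly around 120 °C. Sensitivity may not improve.

Finally, he reruns the standards at that temperature and confirms separation in ethanol-rich koumiss, checking ethyl acetate separately. If either aroma compound coelutes with the acid, a polar column should resolve them.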